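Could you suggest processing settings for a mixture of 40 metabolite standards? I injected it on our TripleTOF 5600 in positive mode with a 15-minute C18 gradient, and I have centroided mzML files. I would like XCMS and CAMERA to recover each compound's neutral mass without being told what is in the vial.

First list each standard's co-eluting adducts and fragments from the raw spectra. Then run centWave with `prefilter = c(0, 0)`. The default demands three scans at intensity 100 or above, which [M+H]+ usually achieves but its weaker companions often do not. Without a companion, CAMERA cannot calculate a mass, even though the standard appears detected. Use `groupFWHM`, and loosen any `groupCorr` cutoff that splits your listed pairs. Tighten peak picking only while those ions survive. This behavior has been checked on few instruments, so run the default alongside for comparison.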